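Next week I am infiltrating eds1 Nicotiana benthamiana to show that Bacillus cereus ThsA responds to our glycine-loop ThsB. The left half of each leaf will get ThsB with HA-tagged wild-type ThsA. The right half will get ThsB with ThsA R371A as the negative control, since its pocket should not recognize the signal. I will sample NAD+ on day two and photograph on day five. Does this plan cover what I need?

Your right halves may die too. R371A can deplete NAD+ and kill these leaves without ThsB, possibly because the sensor domain also acts as a brake. Other pocket substitutions can do the same.

Add patches of R371A alone, wild type alone and catalytically dead N112A. Measure NAD+ at about 40 hours, checking for similar protein levels with your HA tag. Call R371A signal-blind only if it depletes no more than unstimulated wild type and ThsB adds nothing. To demonstrate signal dependence, give the right halves wild-type ThsA with catalytically dead ThsB.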